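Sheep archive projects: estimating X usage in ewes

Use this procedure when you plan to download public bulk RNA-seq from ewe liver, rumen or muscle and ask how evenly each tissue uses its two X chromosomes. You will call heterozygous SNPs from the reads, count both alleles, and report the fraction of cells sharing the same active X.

1. Choose the two autosomes nearest the X in size. X-inactivation spares them, so they should be balanced.
2. In every sample, call, filter and fit their SNPs exactly as for the X, so that the folded estimates (major-allele fractions, from 0.5 to 1) are comparable.
3. Set aside samples where either autosome reaches 0.60, a workable cutoff. For unknown reasons, a few public sheep samples are imbalanced beyond the X, and their X ratios cannot be read as cell fractions.
4. Report remaining X estimates of at least 0.60 as probable skew.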